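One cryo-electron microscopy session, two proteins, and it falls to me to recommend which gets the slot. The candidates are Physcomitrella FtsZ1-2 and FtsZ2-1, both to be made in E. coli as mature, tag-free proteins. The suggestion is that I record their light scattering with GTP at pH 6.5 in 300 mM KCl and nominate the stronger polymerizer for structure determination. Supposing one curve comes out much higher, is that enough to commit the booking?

It isn't, since I could be nominating the heavier precipitate. Both of these moss proteins, once purified from E. coli, come out of solution at acidic or neutral pH and when salt is raised. I need real filaments before I can rank anything.

I'll keep the preparations in 25–50 mM glycine at pH 9.5–10.5 with 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol. Sodium suppresses their activity, so I'll reach for KOH. For the comparison, each goes to 7.5 µM in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, with 2 mM GTP at 25 °C. I'll wait out the lag at 350 nm, then inspect negatively stained samples alongside controls lacking GTP.

If the microscopists want neutral buffer or less glycerol, I can't assume the sample will tolerate it. I'll first exchange an aliquot, spin it without GTP, measure the soluble protein and retest assembly. The slot goes to whichever protein gives cleaner GTP-dependent filaments in the buffer we will actually freeze.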